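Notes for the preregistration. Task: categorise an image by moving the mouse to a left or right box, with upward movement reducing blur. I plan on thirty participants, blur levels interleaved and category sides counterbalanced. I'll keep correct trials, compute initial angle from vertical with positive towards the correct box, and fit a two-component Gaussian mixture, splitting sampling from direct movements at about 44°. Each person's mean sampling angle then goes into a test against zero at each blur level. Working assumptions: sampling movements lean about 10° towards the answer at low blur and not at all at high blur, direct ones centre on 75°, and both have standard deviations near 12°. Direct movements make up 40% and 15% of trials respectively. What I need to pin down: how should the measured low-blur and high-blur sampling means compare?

A Gaussian mixture followed by a hard split works best on compact, well-separated groups, each with enough observations to locate it. Angles can violate this by wrapping around, but these lie far from the wrap point. The centres are 65° to 75° apart, more than five standard deviations, and even the smaller group supplies 15% of trials.

Direct movements falling below 44° could nevertheless pull the sampling mean towards the answer. The cut lies about 2.6 standard deviations below their centre, so roughly 0.5% cross it, at angles near 40°. At low blur they form about 0.3% of the sampling group and add roughly 0.1°, almost exactly offset by losing the sampling distribution's own upper tail. At high blur they form about 0.09% and add roughly 0.03°. Producing even a 1° false lean there would take about thirty times that contamination. With an illustrative 100 sampling trials per person, the group standard error would be at least 0.2°, well above the bias.

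Signing angles towards the correct box also assumes that the retained trials are representative. Keeping only correct responses could favour chance leans that became the final choice, while wrong-way starts that were later corrected would fall below the cut and pull the other way. A 1° shift would require, for example, about 10% errors leaning 10° the wrong way, or just over 1% of sampling trials starting at −75°. Sampling reveals the image before commitment, which should limit errors, and the working model contains no wrong-way cluster. Neither effect plausibly erases a 10° difference, although an all-trials check and inspection of the negative tail would help interpret any tiny high-blur lean.

Under the stated assumptions, the measured sampling mean should be about 10° at low blur and essentially 0° at high blur. The low-blur test should be clearly positive, and the high-blur test should reject at about its nominal rate. The roughly 10° difference can be preregistered as a paired contrast, with the 44° split kept as planned.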